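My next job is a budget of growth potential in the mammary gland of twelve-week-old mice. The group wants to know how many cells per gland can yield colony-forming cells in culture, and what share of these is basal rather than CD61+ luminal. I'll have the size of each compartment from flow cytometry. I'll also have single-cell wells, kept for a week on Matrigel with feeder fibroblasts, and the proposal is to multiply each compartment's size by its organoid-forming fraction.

Everything rests on the fraction I multiply by. Visible organoids reveal only about half the luminal wells that hold colony-forming cells (CFCs), whereas they reveal most of the basal ones. I would roughly halve the luminal total and inflate the basal share. More mice or a blinded scorer would leave that error in place.

So this is the order of work.

1. On day 7, I'll record what I can see in pilot wells from both compartments.
2. I'll harvest each well on its own, even if it looks bare. That takes 5 mg/ml dispase for 60–90 minutes at 37°C, then 0.25% trypsin/EDTA for 3–4 minutes, and pipetting to dissociate.
3. Each harvest goes into adherent culture with irradiated fibroblasts, in mammary colony medium with serum and EGF, using 10 µM Y-27632 and 5% oxygen.
4. After 6–7 days I'll count colonies and match each result to its visual score. I'll flag wells giving just one colony, because that could be a founder that never divided.
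5. If the readouts agree closely for both compartments, inspection will do. If bare wells yield colonies often enough to shift the shares, as I expect, I'll replate the main experiment too.
6. For each compartment, frequency is colony-yielding wells divided by all assayed wells. Multiplying by cells per gland gives its total. The basal share is the basal total divided by the sum of both totals.

Output needs its own table, with dilution-corrected medians and distributions. The two frequencies should be similar, but a typical positive basal clone holds about seven times as many CFCs.

I also need the right heading. Cells that yield CFCs after culture are 1.5 to 3 times as frequent as cells that form colonies straight from the sorter, and calling them stem cells would require transplantation. My budget will count cells yielding CFCs after culture, with replating settling which frequencies go into it.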